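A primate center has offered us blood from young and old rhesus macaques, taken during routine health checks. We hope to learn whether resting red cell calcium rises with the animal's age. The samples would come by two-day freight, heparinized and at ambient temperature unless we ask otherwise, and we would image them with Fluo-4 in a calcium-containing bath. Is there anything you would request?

Ask for full citrate-phosphate-dextrose-adenine (CPDA) tubes, cooled promptly and kept at 4°C, never frozen. Two warm days in heparin deplete ATP and let calcium leak in, giving falsely high readings. Cold conserves fuel and CPDA adds more, while its citrate barely shifts the baseline measured in your bath.

Reports are mixed even for human blood, so verify this in macaques. Arrange fresh readings for both ages, then repeat after two days of cold storage with occasional shaking. Proceed only if each animal's proportional change is slight compared with the age difference you seek.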